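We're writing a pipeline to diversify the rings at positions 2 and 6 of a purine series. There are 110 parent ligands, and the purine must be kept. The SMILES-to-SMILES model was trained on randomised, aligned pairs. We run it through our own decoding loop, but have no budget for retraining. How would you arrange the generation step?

Start from the fact that you want selective editing from something that writes one token after another. Having learned from examples whose beginnings often coincide, it is probably inclined to reproduce first and improvise afterwards. The route taken through a structure thus helps decide what gets changed.

A route entering through your position 6 substituent would favour keeping that ring and expose the purine. Scattering starting points across the molecule looks even-handed, but many would also land in substituents, so I'd expect it to waste samples too.

Put the purine at the front of every input. Produce shuffled SMILES, inspect the atom output order, and select one per parent that opens with the core, completing it as early as the branches allow. This should provide most of the gain.

Since the loop is yours, also feed in the opening core tokens as though the model had already emitted them. That needs no retraining and may add a little more recall. Read each prefix carefully: it mustn't include a substituent or close off position 2 or 6, so shorten it if necessary. Then draw several thousand multinomial samples at temperature 1.2, dropping partial strings that can't become valid. Experience with this is narrow, so first verify on a few parents that purine retention and scaffold recall exceed those from canonical inputs.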